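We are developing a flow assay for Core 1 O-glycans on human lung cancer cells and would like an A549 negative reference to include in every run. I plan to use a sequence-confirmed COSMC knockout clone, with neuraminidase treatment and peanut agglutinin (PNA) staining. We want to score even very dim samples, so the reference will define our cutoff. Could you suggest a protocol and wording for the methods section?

Test the clone before letting it define zero. HEK293 and SH-SY5Y cells still bind PNA weakly after losing COSMC. In HEK293, this depends on COSMC2, a close homolog that probably serves as an inefficient chaperone for the Core 1 synthase, C1GALT1. Whether A549 behaves this way needs checking, since a weakly positive reference would make dim samples look negative.

1. Prepare single-cell suspensions of wild-type A549 and your knockout, setting aside a no-lectin tube for each.

2. Treat all tubes with 100 mU/ml neuraminidase for one hour at 37 °C to expose Core 1 masked by sialic acid.

3. Wash, and add 0.2 μg/ml biotinylated PNA to all but the no-lectin tubes. Wash again, add fluorescent streptavidin to every tube, and wash once more. Acquire live single cells at identical settings.

4. Make sure wild type is bright. Otherwise, fix the staining before interpreting the knockout.

5. Look for a few knockout cells as bright as wild type. These suggest unedited cells, so reclone and repeat.

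6. If the knockout matches its no-lectin control, accept it and write that Core 1 was "undetectable by PNA." A lectin cannot prove absence or tell you how much remains.

7. If the population is weakly stained, run it beside a verified C1GALT1 knockout made in A549. This is the decisive comparison, because cells without the enzyme cannot make Core 1 with either chaperone, and their faint staining is background.

8. If the two knockouts match, keep your clone. If the COSMC knockout is brighter, that indicates residual Core 1, although it does not identify COSMC2 as the cause. In that case, set your cutoff with the C1GALT1 knockout.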